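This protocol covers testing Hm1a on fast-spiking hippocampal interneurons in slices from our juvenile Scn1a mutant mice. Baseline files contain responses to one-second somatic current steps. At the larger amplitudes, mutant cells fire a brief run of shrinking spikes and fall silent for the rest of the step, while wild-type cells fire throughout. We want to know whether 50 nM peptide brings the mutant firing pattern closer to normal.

The usual choice is to repeat the steps in drug and count spikes, and here that is correct. Long steps can miss an activator when cells already sustain their firing and the effect lies in their response to synaptic input. That calls for a fixed synaptic stimulus set to about 50% spike probability. These mutant cells stop firing partway through the step, so the step already exposes the defect to be rescued.

1. Record a baseline series spanning the currents at which firing collapses, because improvement should be most visible there.
2. Apply Hm1a and repeat the same amplitudes from the same membrane potential, so that the drive is comparable.
3. Count spikes with one fixed detection criterion and note when the last occurs. Rescue should extend firing later into the step.
4. Run time-matched vehicle controls and check bridge balance, since recording drift can alter spike trains.
5. Compare the curves with wild-type curves to judge recovery. Limit the conclusion to sustained firing, because synaptic recruitment was not measured.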